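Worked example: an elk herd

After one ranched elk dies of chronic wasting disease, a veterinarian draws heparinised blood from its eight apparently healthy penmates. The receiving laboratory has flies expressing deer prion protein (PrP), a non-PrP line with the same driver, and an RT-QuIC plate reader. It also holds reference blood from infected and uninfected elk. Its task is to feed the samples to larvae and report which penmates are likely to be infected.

The answer lies in how the flies age. Testing their heads for seeding is tempting because it works after brain exposure. After exposure to infected blood, however, heads can test negative even as the flies weaken and die prematurely.

Give third-instar larvae of both lines 250 microlitres of blood diluted 1:100 in buffered saline. Run buffer and both reference bloods too, matched for anticoagulant and storage. Keep adults on clean food at 25 °C.

At successive ages, tap down three groups of 15 age-matched, mated females per treatment. After a fixed delay, count those in the top and bottom zones and calculate (N + top − bottom)/(2N), where N is the total. Obtain a slope for every vial. Count deaths three times a week and compare survival by log-rank test.

Flag an elk when its blood steepens the decline significantly, relative to uninfected blood, only in the PrP line. Reduced lifespan adds weight, and absent seeding subtracts none. If neither line is affected, report "not detected", and if both are, repeat. The rule rests on few donors and lacks a validated cutoff, so flagged elk need independent confirmation.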